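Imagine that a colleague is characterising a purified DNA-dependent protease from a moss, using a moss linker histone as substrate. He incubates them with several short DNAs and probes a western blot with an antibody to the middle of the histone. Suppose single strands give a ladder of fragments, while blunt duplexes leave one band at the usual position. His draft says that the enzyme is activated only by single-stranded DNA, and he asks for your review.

The word "only" needs more support. A DNA-activated protease can respond to short blunt duplexes by taking as little as 2 kDa off the end of a labelled histone. Whether the moss enzyme does so is unknown, so he should look. His antibody would follow the large remainder, which might run with the intact protein.

He should put Cy5 on an introduced C-terminal cysteine and remove the free dye. A separate batch labelled at the N-terminus will cover the other end. He should then digest each with no DNA, purified blunt duplex, or the single strand as a positive control, and include inactive enzyme. The gel must retain 2 kDa peptides, and Tris-Tricine is the first to try. He should stop with the front still on and scan whole lanes before staining, blotting the same reactions in parallel.

If a peptide accumulates above the negative controls, the duplex is an activator, and he should adopt fluorescence if the blot misses it. If neither readout shows cleavage while the single strand works, he can call the duplex inactive toward this histone under his conditions.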